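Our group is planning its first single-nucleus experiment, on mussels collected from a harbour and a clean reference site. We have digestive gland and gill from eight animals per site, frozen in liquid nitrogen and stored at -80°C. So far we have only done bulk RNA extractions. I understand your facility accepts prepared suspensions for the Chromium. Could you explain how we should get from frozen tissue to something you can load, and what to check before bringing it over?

You will need to release nuclei in cold buffer, wash away debris and bring the suspension straight over. Practise on spare mussels frozen the same way, optimising each tissue separately. Start with gill, as digestive gland carries more enzymes and debris. Check RNA from an offcut too, bearing in mind that mollusc 28S rRNA often splits on heating and makes RIN misleading.

Cut 20 to 30 mg on dry ice and drop it into 1 mL of ice-cold 10 mM Tris pH 7.4, 146 mM NaCl, 3 mM MgCl2, 0.1% NP-40 and 0.5 U/µL RNase inhibitor. Give five to ten gentle Dounce strokes and examine drops with DAPI at one, three and five minutes. Once most nuclei are free, dilute with several volumes of PBS containing 1% BSA and 0.2 U/µL inhibitor. Filter at 40 µm and spin at 500 g for five minutes at 4°C, preferably in swinging buckets. Wash once, resuspend in about 100 µL with 1 U/µL inhibitor and filter again.

For digestive gland, also try a practice piece with no NP-40 or incubation: thaw it in the buffer, mince for one minute, pipette for another and filter at 40 then 20 µm before washing. Thawing alone can free nuclei from fragile digestive tissue, leaving them exposed to detergent damage. Mussel may still need some detergent, so keep whichever prep gives more intact nuclei.

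If nuclei bleb, reduce detergent or time. If they swell, try 250 mM sucrose during lysis, since marine tissue may need more osmotic support. Gill mucus is best handled with less tissue and more buffer, and persistent pigment or debris with an iodixanol cushion. Finish in the PBS buffer, because high salt or EDTA can impair reverse transcription.

Before coming, look at 40x or higher for smooth, single nuclei with few clumps and almost no intact cells. Count with a fluorescent DNA stain, as trypan blue confuses debris with nuclei. Aim for at least 50 µL at 700 to 1,200 nuclei/µL, delivered on ice within about 30 minutes.

Keep animals separate to preserve replication, and include both sites in every batch. If 32 libraries is too many, prioritise one tissue. Please book your loading slot in advance, send us pictures of the practice preps, and sequence one pilot per tissue before committing the field samples.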